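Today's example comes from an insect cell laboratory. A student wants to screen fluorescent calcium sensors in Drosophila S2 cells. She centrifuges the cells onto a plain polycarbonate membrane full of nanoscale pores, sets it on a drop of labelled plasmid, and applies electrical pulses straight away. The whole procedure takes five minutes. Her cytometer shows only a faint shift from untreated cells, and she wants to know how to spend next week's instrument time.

She should change the surface that the cells land on. Have her deposit about 12 nm of alumina on the membranes, using atomic layer deposition at 90 °C, and test them beside her plain ones. Both get one minute at 200g, the same short wait and the same pulses. She then measures the plasmid label at once, so that she is seeing delivery before expression or cell loss complicates it.

Why not spend the week on voltage? These pores deliver well when a cell seals over them, concentrating the field on a small patch of its membrane. A centrifuge brings the cell to the pore, but it cannot guarantee that seal. With only minutes available, how quickly the cell sticks appears to be crucial. For rat INS-1 cells, bare and PVP-coated polycarbonate work badly even with good pulses, and fibronectin does not seem to fix it. Alumina works far better.

Be aware that the sealing explanation is an inference, and that it rests on one mammalian line. Her side-by-side test will tell her whether fly cells behave alike.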